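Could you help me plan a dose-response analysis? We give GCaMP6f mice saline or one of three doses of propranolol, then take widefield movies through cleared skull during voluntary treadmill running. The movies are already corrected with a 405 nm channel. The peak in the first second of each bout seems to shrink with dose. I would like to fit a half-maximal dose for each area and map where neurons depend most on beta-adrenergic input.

Hold off on fitting, because your curves could describe blood vessels. With the skull in place, running can cause rapid brightening and gradual dimming even in mice expressing only GFP. Propranolol acts on the circulation, so saline sessions cannot control for this. Your 405 nm correction may miss it too, since absorption and penetration depend on wavelength.

The essential addition is a GFP cohort with the same expression pattern, preparation and optics, given saline and every dose. Put both cohorts through one pipeline, calculating ΔF/F = (F − F0)/F0 with F0 as pre-run fluorescence. Compare bouts of similar speed.

For each area and dose, calculate GCaMP minus GFP, bootstrapping mice and then bouts. Fit those differences only where the calcium response clearly stands above the control, and treat them as approximate because brightness and background differ.

Give new animals glass windows if possible. Expect that to remove most of the early artifact while leaving the late decline. Support for this comes from one laboratory, so inspect both periods in your own controls.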